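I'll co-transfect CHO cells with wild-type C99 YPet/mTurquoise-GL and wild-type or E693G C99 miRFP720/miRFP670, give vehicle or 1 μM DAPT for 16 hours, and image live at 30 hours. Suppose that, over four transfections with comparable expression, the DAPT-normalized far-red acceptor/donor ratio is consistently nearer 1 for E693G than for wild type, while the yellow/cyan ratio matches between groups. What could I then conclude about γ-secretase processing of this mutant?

I'll follow a newly made sensor molecule. It enters the ER membrane, its fluorophores mature, and it travels toward the surface and endosomes, where it meets γ-secretase. Cleavage separates acceptor from donor and lowers FRET. Under DAPT it stays largely uncut, so a vehicle/DAPT ratio nearer 1 means that less of the pool has undergone DAPT-sensitive cleavage.

Could its bulky tags create the difference? They might slow cleavage, and the far-red proteins must acquire biliverdin to fluoresce. But mutant and wild type carry the same far-red pair, across the membrane from the substitution, and each is normalized to its own DAPT control. The tags would have to interact specifically with E693G, which seems unlikely.

If DAPT arrives at 14 hours, some molecules have already been cut, and their remnants could lower the reference ratio. However, much of the sensor present at 30 hours is made after that, and leftovers would tend to compress the difference between constructs. Meanwhile, the matching yellow/cyan ratio tells me that cells carrying the mutant still process wild-type substrate and respond to DAPT comparably.

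The molecule's route matters more for interpretation. E693G could change how long it spends in enzyme-rich compartments, or whether α-secretase trims it first. Either could alter the fraction cleaved without changing catalysis itself, which limits the mechanism I can assign.

I would conclude that E693G C99 is processed less efficiently by γ-secretase than wild-type C99 in this CHO reporter system, and that the effect is specific to the mutant substrate, with no detectable reduction in the cells' general γ-secretase activity. The ratios don't distinguish poorer access from poorer binding or slower cutting, and they don't reveal which Aβ species are made.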